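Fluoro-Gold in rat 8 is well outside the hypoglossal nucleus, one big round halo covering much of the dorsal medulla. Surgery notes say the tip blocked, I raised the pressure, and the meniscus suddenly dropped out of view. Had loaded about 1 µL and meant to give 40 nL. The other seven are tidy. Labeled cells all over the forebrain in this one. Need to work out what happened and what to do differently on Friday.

The clog almost certainly gave way under the raised pressure and dumped much of the 1 µL, up to 25 times my intended dose. That explains both the vanishing meniscus and the halo. The forebrain cells most likely reflect uptake from the solitary nucleus, dorsal vagal nucleus and reticular formation, possibly with leakage into the fourth ventricle.

Discrete groups in the paraventricular hypothalamus, central amygdala and insular cortex would fit tissue spread, while glowing ependyma and pial surfaces would indicate CSF leakage. Either way, I'll exclude rat 8, log why, and keep the other seven.

For Friday, I'll make these changes.

1. I'll spin the Fluoro-Gold for five minutes and load from the top. It should be in water or saline, since it can precipitate in phosphate buffer.

2. I'll load only 100 to 150 nL to limit any accident, keeping the meniscus visible and working out its travel for 40 nL beforehand.

3. I'll have spare pipettes ready with tips of about 20 to 30 µm, open the dura fully, and clear away blood. A test droplet just before entry will confirm flow, and I'll rinse the tip and insert promptly so it can't dry.

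4. I'll deliver short pulses of a few nanoliters over several minutes, with a pressure ceiling set from the test droplet, then wait ten minutes before withdrawing.

5. If the meniscus stops, I won't turn up the pressure in the brain. I'll vent the line, withdraw, and clear the tip with a wet swab or replace it, then retest and give only the remaining volume.

If clogging keeps happening, my fallback is iontophoresis with 2% Fluoro-Gold in saline or cacodylate buffer, starting at +2 to 5 µA, 7 seconds on and 7 off, for 5 to 10 minutes. Those deposits may be smaller than in the first seven rats, so I'll stay with pressure for this series if I can.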